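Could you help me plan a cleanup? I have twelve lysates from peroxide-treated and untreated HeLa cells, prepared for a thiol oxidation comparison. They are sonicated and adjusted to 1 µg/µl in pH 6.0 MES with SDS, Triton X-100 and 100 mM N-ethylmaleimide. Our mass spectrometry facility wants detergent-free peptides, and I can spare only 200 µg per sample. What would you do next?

Use SP3 bead capture directly, keeping your lysates at pH 6.0. Mix each 200 µl with 40 µl of carboxylate magnetic beads (50 µg/µl) for five minutes, add 400 µl of absolute ethanol, shake for five more, and collect on a magnet.

You should capture around nine tenths or more, even with N-ethylmaleimide present. Protocols favor pH 7 or above, but neutralizing is unnecessary. Arguments from like charges or native solubility exaggerate losses, probably because ethanol aggregates denatured protein onto the beads. Confirm by running your first supernatant on a gel.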